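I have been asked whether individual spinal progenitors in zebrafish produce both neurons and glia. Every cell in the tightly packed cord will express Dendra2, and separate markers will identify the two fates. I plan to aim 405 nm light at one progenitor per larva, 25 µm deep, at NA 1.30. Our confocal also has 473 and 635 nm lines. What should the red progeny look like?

Confusing the two cell types by shape is not a concern, because the markers will distinguish them.

My inference does assume that the place I aim at is the only place affected. Yet a light-driven change can occur wherever the beam travels, including out of focus. Violet light will catch cells over and under my progenitor, so I expect oversized families, possibly of mixed fate. Two restricted founders could pass for one versatile one.

I will switch to primed conversion, whose need for two colors probably keeps it near their common focus. Our unmodified instrument should give a zone roughly 4–8 µm tall, judging from gel values. I will run 473 nm at 2–4 µW simultaneously with 635 nm at 1–2 mW, sweeping a 4–5 µm circle inside the cell at 2 µs per pixel. Only larvae with one red founder in an immediate z-stack will enter the lineage analysis.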